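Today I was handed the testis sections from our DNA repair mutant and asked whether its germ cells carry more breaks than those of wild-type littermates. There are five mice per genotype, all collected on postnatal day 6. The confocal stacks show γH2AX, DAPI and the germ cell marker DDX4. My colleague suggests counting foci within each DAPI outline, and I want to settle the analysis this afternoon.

Could anything besides chromatin contribute signal inside those outlines? In spermatids I would wonder about the acrosome, which presses against the nucleus and may bind anti-γH2AX. That idea remains unverified, and reports on round spermatids conflict. Anyone scoring those cells should check with an acrosome marker, since neither a no-primary slide nor a bright sex body answers the question. Masking would be justified only where the signals overlapped, particularly as elongating spermatids have real γH2AX of their own.

These mice were six days old, though. Their germ cells are spermatogonia or their precursors, and the first spermatids are about two weeks away. There are no acrosomes here, so an extra marker and mask would accomplish nothing.

I will follow my colleague's suggestion. With genotypes hidden, I will select DDX4-positive cells, outline each whole nucleus in DAPI and count foci through the stack at one fixed threshold. Then I will compare per-mouse values and follow up any difference with a second γH2AX antibody and a direct break assay.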